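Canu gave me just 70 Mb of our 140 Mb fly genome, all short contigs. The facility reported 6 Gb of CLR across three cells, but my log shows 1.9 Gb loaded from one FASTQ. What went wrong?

It looks as though Canu received only one of your three cells, since 1.9 Gb is almost exactly a third of the reported yield. That gives about 14x coverage instead of 43x. Correction and trimming reduce it further, so a fragmented assembly covering half the genome is what you'd expect.

Look in the delivery for three subreads.bam or FASTQ files, often in separate folders, and run seqkit stats on the FASTQ you used. Each PacBio read name begins with its movie identifier, before the first slash, so counting the distinct identifiers tells you how many cells are present. If there is only one, find or request the other two. If all three appear but the file totals 1.9 Gb, it was probably filtered or subsampled, and you need the full subreads. If it holds all 6 Gb, check Canu's log for a parsing error or reads discarded as too short (the default cutoff is 1,000 bases). Comparing checksums with the facility will catch an interrupted download.

Convert any BAMs with bam2fastq or samtools fastq, leaving out the scraps files, and confirm that the total is near 6 Gb. Then run canu -p fly -d fly_all genomeSize=140m -pacbio cell1.fastq.gz cell2.fastq.gz cell3.fastq.gz, using -pacbio-raw on older versions. Use a new directory, because Canu will otherwise resume from its old read store. Check early on that the log shows roughly 40x loaded. Flye with --pacbio-raw is a good, faster alternative.

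You should get much closer to 140 Mb, with far longer contigs. Keep the BAMs for Arrow polishing, then check Diptera BUSCO. If the flies were pooled or outbred, an oversized assembly with many duplicated BUSCOs calls for purge_dups.

Should the facility confirm that only 1.9 Gb is usable, ask them about making up the shortfall. Setting corMinCoverage=0 and correctedErrorRate=0.105 may recover more sequence meanwhile, but won't give you a good assembly at 14x.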